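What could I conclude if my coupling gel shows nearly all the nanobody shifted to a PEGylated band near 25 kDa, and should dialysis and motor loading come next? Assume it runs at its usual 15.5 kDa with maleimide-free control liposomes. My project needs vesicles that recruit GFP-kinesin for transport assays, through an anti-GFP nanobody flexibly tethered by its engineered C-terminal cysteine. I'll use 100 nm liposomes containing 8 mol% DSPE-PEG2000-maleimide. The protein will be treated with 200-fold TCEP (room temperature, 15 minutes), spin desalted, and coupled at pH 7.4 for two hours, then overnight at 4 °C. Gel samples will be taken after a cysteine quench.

One DSPE-PEG2000-maleimide adds about 2.9 kDa, so the intended product weighs about 18.4 kDa. Three would give about 24.3 kDa. That catches my attention, because a typical nanobody with an engineered tail has exactly three cysteines, two of them in its internal disulfide.

During the 15 minutes in 200-fold TCEP, the exposed tail is freed quickly. The buried disulfide may well survive at room temperature, but it is vulnerable whenever the fold opens. Desalting removes most of the TCEP, limiting interference with maleimide, but does not repair an opened disulfide. The protein then anchors by its tail and spends two hours, plus a night, beside a dense layer of maleimides. Any core thiols exposed during that wait could be captured permanently. The result would be a firmly attached nanobody that may no longer bind GFP.

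There is also an innocent reading, since PEG and lipid alter migration in SDS, and a single adduct can run well above its true mass. One clean band without intermediates fits that reading, although it also fits complete triple labelling. I cannot count attachments against protein markers.

The maleimide-free control rules out lipid merely dragging the band upward, but contains no conjugate to calibrate the shift. The cysteine quench makes coupling during sample denaturation unlikely, and lysines react too slowly at pH 7.4 to readily explain one nearly quantitative product. So I could conclude that covalent coupling was efficient, while remaining unsure that it produced a folded nanobody on one flexible tether. Dialysis would retain either product, and a failed transport assay would not tell me why it failed.

Before dialysis and motor loading, I would measure the intact mass of a quenched aliquot, cleaned of excess lipid. If the PEG distribution centres about 2.9 kDa above the unmodified protein, go ahead. If it lies about 5.9 or 8.8 kDa above, remake the conjugate with only a few equivalents of TCEP and a shorter coupling, and save the kinesin for that batch.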